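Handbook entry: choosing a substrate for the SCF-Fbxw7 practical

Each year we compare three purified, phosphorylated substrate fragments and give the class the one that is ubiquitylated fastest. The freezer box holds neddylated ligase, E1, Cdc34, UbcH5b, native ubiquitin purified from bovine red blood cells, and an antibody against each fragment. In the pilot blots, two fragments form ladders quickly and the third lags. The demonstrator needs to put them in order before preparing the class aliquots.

A lagging substrate needs a second look when the ubiquitin carries a His6 tag, which can suppress modification of one substrate while sparing another. Our ubiquitin is the native protein from blood cells and has no tag. That bias cannot be operating, so run the standard comparison with the stock in the box.

1. Assemble each reaction with 0.2 µM fragment, 75 µM ubiquitin, 170 nM E1, 0.25 µM E2, 50 nM neddylated ligase and 5 mM Mg-ATP. Use a master mix to limit pipetting differences.
2. Keep Cdc34 and UbcH5b in separate series, because E2s can differ in speed and in whether they build chains or attach single ubiquitins. If UbcH5b is too slow to measure, raise that whole series to 1 µM E2 and 150 nM ligase.
3. Include a tube without ligase for each fragment, since only ligase-dependent loss should count.
4. Incubate at 30°C and stop aliquots in SDS sample buffer at 0, 2, 5, 15, 45 and 90 minutes. The early samples matter most, because fast and slow reactions can reach the same endpoint.
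5. Blot for each fragment and measure its unmodified band, U. Use an unsaturated exposure, since saturation hides early losses.
6. Calculate conversion as 1 − U(t)/U(0). This compares each fragment with its own starting signal. Judging by ladder darkness would confuse antibody performance with substrate quality.
7. Rank the fragments within each E2 series by the initial slope of conversion, after subtracting the slope without ligase. Give the class the fastest fragment together with the E2 used to measure it.

If the third fragment still lags, record it as the slowest under these conditions. Anyone wanting to know why should examine its phosphorylation, folding and binding to the ligase. Remind the class that this order does not establish what happens in cells.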